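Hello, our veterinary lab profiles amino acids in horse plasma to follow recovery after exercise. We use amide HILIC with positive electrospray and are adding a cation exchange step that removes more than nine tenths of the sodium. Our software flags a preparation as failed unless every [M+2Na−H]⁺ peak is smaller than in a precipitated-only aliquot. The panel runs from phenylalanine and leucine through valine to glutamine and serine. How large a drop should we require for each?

Sodium leaves a HILIC column as a broad band that both creates adducts and suppresses ionization. Adduct area therefore follows roughly recovery × ionization efficiency × adduct fraction, and good cleanup can raise it by restoring efficiency while some sodium remains. Your rule could reject your best preparations.

Judge removal by the sodium formate cluster at m/z 226.95, and use that trace to order your analytes. If glutamine and serine elute after sodium, expect their adduct peaks to grow. Expect drops only for the earliest, least polar compounds, here phenylalanine and leucine. Valine may hardly move.

This pattern has little evidence behind it and its cause is unproven, so establish the sizes in horse plasma. Compare absolute adduct and protonated areas separately in matched aliquots. Then infuse labelled amino acids post-column while injecting each preparation and solvent, and plot 100 × (extract signal / blank signal) − 100. Values that become less negative at an analyte's retention time show eased suppression. Set individual limits from those results, and check linearity before quantifying with any adduct.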